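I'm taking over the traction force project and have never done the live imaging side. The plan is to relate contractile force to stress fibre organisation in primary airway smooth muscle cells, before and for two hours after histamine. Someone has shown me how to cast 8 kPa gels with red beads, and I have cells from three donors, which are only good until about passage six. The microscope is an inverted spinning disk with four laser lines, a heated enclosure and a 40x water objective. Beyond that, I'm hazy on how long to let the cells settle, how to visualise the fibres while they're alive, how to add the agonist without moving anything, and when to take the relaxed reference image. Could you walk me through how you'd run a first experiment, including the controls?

I'd pilot one donor at passage three or four, freezing spare vials early. Seed about 2,000 cells/cm² on collagen I-coated gels, allow overnight attachment, then serum-starve for 24 hours.

For fibres, use low-expression Lifeact-GFP, transduced several days beforehand. Far-red SiR-XActin is easier, though you'll need to check that it labels your cells well. Add 0.5 to 1 µM two hours ahead, without verapamil, and keep it in every solution, since it washes out quickly. It binds more weakly than SiR-actin, which stabilises actin and can exaggerate fibres and alter force. With either label, compare traction with unlabelled cells. Endpoint phalloidin is your fallback, using separate gels.

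Equilibrate the secured dish for 30 minutes at 37°C with CO₂ or HEPES. Choose five to ten isolated cells and take shallow bead and actin stacks at low power. Record ten minutes of baseline, then image every 30 to 60 seconds for ten minutes and every five minutes thereafter. Use focus lock and a water dispenser or water-matched immersion oil, since immersion water evaporates.

Add a tenth of the final volume of warm 100 µM histamine, giving 10 µM, through tubing taped in place beforehand. Take the relaxed reference last, adding SDS to about 0.5% and reimaging every position once the beads stop moving.

Run medium alone as your addition control, a cell-free field for noise and drift, and 10 µM Y-27632 to confirm relaxation. Then repeat across all three donors at matched passage, treating donors as your biological replicates.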